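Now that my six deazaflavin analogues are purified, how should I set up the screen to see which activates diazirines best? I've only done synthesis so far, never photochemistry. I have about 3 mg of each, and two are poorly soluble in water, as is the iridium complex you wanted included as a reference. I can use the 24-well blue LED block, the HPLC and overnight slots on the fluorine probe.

I'd irradiate each catalyst with one water-soluble trifluoromethyl aryl diazirine and rank them by how quickly it disappears on HPLC, then confirm the best two by fluorine NMR.

- Make 5 mM catalyst stocks in DMSO from about 1 mg each, accurately weighed, and keep them dark.
- Start with 10 µM catalyst and 100 µM diazirine in 500 µL of PBS, and check for cloudiness. If your awkward analogues or the iridium won't dissolve, also run the whole set in 1:1 acetonitrile and water.
- Match the DMSO throughout, at 2% or less. Don't add more for solubility, because illuminated deazaflavin oxidises it to dimethyl sulfone and decomposes faster as a result. Your analogues may do the same and look unfairly weak beside the iridium.
- Include light without catalyst and each catalyst in the dark. The first matters most, because shorter blue wavelengths can activate diazirines directly.
- Run a pilot with the iridium and one analogue, taking 50 µL at 0, 2, 5, 10, 20 and 40 minutes. Choose times giving roughly 10 to 50% conversion, since finished reactions all look alike.
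- Run the screen in triplicate, changing positions between runs because the wells are rarely lit evenly. Keep vessels capped, with equal volumes and air headspace, and use the fan and light shield.

Collect aliquots in amber vials and add an internal standard afterwards, so it can't affect the photochemistry. Plot the natural log of the fraction remaining against time and compare slopes within each solvent, subtracting the catalyst-free background. Record each catalyst's absorbance at the LED wavelength too, as a winner may simply absorb more light.

For overnight NMR, pool replicate wells and add 10% D2O and a fluorinated standard. Look for carbene products, mainly the water adduct, because diazirine loss can also mean formation of the diazo isomer.

If nothing reacts, including the iridium, check the LED wavelength and raise the catalyst to 50 or 100 µM. If only the analogues are slow, check their spectra for bleaching and try purging with nitrogen, since oxygen quenches triplets. Finally, retest the winners in your aerated labelling buffer, where the order may change.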